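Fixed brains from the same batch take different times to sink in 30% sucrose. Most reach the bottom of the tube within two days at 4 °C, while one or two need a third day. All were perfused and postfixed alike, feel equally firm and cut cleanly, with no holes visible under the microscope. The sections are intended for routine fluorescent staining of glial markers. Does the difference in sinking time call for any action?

No action is needed. Two to three days is normal, and small differences in brain size, trapped air or mixing can account for the extra day. Clean cutting and the absence of holes indicate that cryoprotection is working.

Keep using sinking as the endpoint. If it's easier to freeze the batch together, leave them all until day three, since another day in sucrose at 4 °C won't harm routine glial staining.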